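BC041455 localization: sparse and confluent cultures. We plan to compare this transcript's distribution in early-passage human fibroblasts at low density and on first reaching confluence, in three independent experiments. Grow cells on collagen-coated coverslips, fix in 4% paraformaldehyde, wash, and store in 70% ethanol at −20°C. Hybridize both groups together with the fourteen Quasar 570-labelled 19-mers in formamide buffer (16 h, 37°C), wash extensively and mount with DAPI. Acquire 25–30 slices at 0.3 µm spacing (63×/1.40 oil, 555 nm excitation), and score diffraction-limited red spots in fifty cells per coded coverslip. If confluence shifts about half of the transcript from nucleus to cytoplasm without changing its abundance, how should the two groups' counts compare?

Confluent cells should have fewer nuclear spots and correspondingly more cytoplasmic spots, with about the same total per cell. The nuclear share should fall by roughly 50 percentage points. For illustration, a sparse cell with 30 nuclear and 10 cytoplasmic spots would become a confluent cell with about 10 and 30.

Each diffraction-limited spot generally represents one transcript carrying several probes, so moving transcripts changes where they are counted without changing their number. The stacks span roughly 7–9 µm, enough for these flat cells, and the 0.3 µm spacing catches each spot in neighbouring slices. Hybridizing the groups together and coding the coverslips keeps detection and scoring comparable.

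Could the cells' own fluorescence be supplying the red spots? Fourteen probes give a modest signal, and lipofuscin granules can emit in this channel. To mimic or hide a shift this large, however, such granules would have to pass for single molecules and rival the transcript in number. Lipofuscin builds up mainly in senescent or long-arrested fibroblasts, whereas these are early-passage cells that have only just reached confluence. The occasional granule also tends to be larger and brighter than a true spot, and diffuse fluorescence from fixation lowers contrast without making countable points. A few stray cytoplasmic spots would slightly lower the nuclear share in both groups, but could not produce a loss of nuclear spots matched by a cytoplasmic gain. Autofluorescence therefore does not change the prediction.

Assign spots to compartments using the DAPI outline in three dimensions, and record nuclear, cytoplasmic and total counts for each cell. Compare the mean nuclear fractions with the three experiments as the replicates. Individual cells will vary, but with fifty per coverslip, the shift towards the cytoplasm should be clear in each experiment.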